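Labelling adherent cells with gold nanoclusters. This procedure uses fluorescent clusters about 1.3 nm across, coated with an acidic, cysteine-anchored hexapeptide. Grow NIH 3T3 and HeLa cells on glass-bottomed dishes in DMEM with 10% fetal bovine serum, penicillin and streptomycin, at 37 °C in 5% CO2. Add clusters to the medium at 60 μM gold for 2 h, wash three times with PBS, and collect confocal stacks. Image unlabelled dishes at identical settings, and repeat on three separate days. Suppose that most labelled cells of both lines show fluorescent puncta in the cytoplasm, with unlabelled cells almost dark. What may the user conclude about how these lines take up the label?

Your labelled and unlabelled dishes differ in exposure to the clusters as well as in fluorescence, so it is worth asking whether treatment injures the cells. Damaged cells can admit material passively and become more autofluorescent, which the untreated dish would not cancel. To explain your result, though, injury would have to affect most cells of both lines within two hours. That is unlikely with roughly 12 μg/mL of gold, coated with an acidic peptide and supplied in serum. Leaky cells would also tend to stain diffusely, round up or wash away, whereas discrete puncta suggest intact compartments.

The other difference is that only treated cells can carry clusters stuck to their surface. Three washes should remove most of this anionic label, and your stacks can distinguish remaining surface spots from those within the cell body. Use the thicker region beside the nucleus, since the thin edges are poorly resolved in depth.

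You can conclude that both NIH 3T3 and HeLa cells internalise the label within two hours under these conditions. The pattern is consistent with endocytosis and accumulation in endosomes or lysosomes, although it does not identify the entry route or show release into the cytosol.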